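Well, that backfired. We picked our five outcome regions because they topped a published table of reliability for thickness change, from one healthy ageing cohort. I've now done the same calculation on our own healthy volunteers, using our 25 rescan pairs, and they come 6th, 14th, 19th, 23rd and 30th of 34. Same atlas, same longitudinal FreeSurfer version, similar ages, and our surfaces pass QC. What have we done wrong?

Probably nothing. These rankings transfer poorly between datasets. Top regions are partly lucky, and 25 pairs give very uncertain ranks too. Yours average 18th, about chance.

- Check your inputs. Reliability of change is S/(S + E/T), where T sums squared deviations of scan times from their mean. Error variance, E, needs separate-day rescans. Slope variance, S, needs long follow-up, ideally at least four scans over more than four years.
- Compare S and E separately with theirs, and check that rescan intervals match.
- Compare actual reliabilities and bootstrap your participants to get intervals. With long follow-up, 30th may be perfectly usable.
- If one region is clearly worse, inspect its contrast and nearby dura, since scanner and sequence effects can survive QC.

Keep the five if you can detect your expected effect. Otherwise, lengthen follow-up or reselect using S and E from several cohorts, documenting the change before examining outcomes. Picking your own top five would repeat the problem. Whole-cortex thickness probably gains little, because averaging shrinks S along with E.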